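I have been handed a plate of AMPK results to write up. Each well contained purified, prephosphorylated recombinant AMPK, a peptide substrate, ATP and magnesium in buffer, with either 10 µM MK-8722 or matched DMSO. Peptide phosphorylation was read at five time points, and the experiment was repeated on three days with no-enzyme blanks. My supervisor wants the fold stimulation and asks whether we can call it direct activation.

The concentration makes me pause briefly. In cells, 10 µM MK-8722 can impair mitochondria and raise AMP, adding an indirect route to AMPK activation. There I would look for the lowest dose giving strong substrate phosphorylation with Thr172 near baseline. These wells, however, hold purified enzyme in buffer. They contain no mitochondria for the compound to disturb, so the ordinary comparison with vehicle answers the question and I can use the plate as it stands.

I will start by subtracting the matching no-enzyme blank from each reading. Then I will plot phosphorylated peptide against time for every condition and keep the early, linear portion. Any late points that flatten would understate the rate, particularly in the faster reactions.

Next I will fit a slope to each series and average technical replicates within each day. Fold stimulation is the rate with MK-8722 divided by the rate with DMSO from that same day. Pairing them this way keeps daily differences in enzyme activity from blurring the comparison.

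That leaves three independent ratios. I will average their logarithms, calculate a confidence interval on that scale, and convert back to report a geometric mean with its interval. The figure will show all three values.

In the methods, I will record the subunit composition, any affinity tags, what we know about the preparation's phosphorylation, and the ATP, peptide and solvent concentrations. Responses of purified AMPK vary considerably between assays, so readers will need those details. With only one drug concentration, I can report stimulation at 10 µM but cannot estimate an EC50.

If the ratio is convincingly above one, I will tell my supervisor that MK-8722 directly activates this preparation under our assay conditions. That statement needs no respiration measurement, AMP-insensitive mutant or repeat at a lower dose.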